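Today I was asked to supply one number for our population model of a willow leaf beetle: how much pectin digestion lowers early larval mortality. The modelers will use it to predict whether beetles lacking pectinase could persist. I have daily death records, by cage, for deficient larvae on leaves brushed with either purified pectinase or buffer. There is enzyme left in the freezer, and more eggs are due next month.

Before handing over a number, I need a run that includes boiled pectinase and an equal mass of albumin alongside the original treatments. These larvae can barely get at the protein inside willow cells, so anything proteinaceous brushed on top may be a valuable meal. My existing contrast combines that meal with catalysis, and the model would inherit the error.

I should expect both new groups to land partway. If I assume survival of 0.35 on buffer and 0.85 on enzyme, the midpoint is 0.60. For 80% power at two-sided α = 0.05, n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² gives about 60 per group for the harder comparison. I will multiply by 1 + (m−1)ρ for m cage mates with correlation ρ. Partial rescue is poorly documented across species, so I will pilot it and also calculate for 0.50 and 0.70.

After verifying that only the unboiled stock is active, I will fit a Cox model clustered by cage. The modelers will get the active-versus-boiled hazard ratio and its interval, labeled as measured with a protein supplement. Albumin versus buffer will show them what the supplement alone contributes.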